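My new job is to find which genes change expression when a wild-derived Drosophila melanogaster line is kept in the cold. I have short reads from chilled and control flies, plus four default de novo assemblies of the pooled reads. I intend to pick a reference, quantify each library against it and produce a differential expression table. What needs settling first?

Ordinarily I'd keep the top scorer, but then my scoring program largely chooses my reference. In model animals, RSEM-EVAL favors completeness and forgives duplication, while TransRate favors leanness and forgives fragmentation, so their rankings average out nearly opposite.

Since labs' results vary and agreement does happen, I'll check both on my assemblies, with matching reads and length cutoffs. I'll also count single-contig, full-length genes with rnaQUAST and duplicated conserved genes with BUSCO. Should the scores split, I'll try quantifying against the least duplicated of the most complete candidates.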